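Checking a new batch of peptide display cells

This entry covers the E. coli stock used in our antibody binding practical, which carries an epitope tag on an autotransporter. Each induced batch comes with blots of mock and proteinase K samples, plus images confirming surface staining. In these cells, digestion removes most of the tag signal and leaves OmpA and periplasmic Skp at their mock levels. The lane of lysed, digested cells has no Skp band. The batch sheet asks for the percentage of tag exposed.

1. Look at Skp first, because a fusion that damages the envelope can be digested internally while OmpA survives. Here this soluble marker is digestible after lysis yet fully protected in whole cells, so leakage is not inflating the result.
2. Divide the treated tag signal by the mock signal, subtract from one, and multiply by 100. With no background loss, no correction is needed.
3. Enter a rounded percentage, because densitometry is approximate, and attach the staining images as independent confirmation.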